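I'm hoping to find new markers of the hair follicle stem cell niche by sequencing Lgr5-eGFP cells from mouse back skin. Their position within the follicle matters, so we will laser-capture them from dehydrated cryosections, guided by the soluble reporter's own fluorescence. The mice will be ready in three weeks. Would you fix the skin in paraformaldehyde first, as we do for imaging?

I would first test unfixed, sucrose-treated skin from one mouse. Fixing usually leaves less RNA, of lower quality, and plain frozen tissue tends to be dim. Sucrose-treated brain gives identifiable bright eGFP microglia after dehydration and an RNA integrity number (RIN) above 8. Your reporter could be fainter, and skin RNA may tolerate the soak less well, so check both.

Perfuse with 20 ml each of RNase-free PBS and then 20% sucrose in PBS. Keep the skin overnight in refrigerated 30% sucrose, freeze in −40 °C isopentane, and store at −80 °C. Cut at 8 µm and −25 °C. Within two days, move slides directly from −80 °C through 70%, 95%, 100% and 100% ethanol, a minute apiece, and two five-minute xylenes. Vacuum-dry for at least one hour, then count green follicle cells at 20× and measure section RIN.

Reserve light fixation for cells you cannot see. If they stand out and RIN is about 8 or higher, process the cohort unfixed, capture within three hours of drying, and pool around 400 cells per sample.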